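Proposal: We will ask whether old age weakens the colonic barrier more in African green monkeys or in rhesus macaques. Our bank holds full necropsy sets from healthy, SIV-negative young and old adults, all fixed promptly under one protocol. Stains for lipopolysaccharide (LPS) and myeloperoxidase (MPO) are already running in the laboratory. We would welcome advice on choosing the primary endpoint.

Review: Uneven preservation is the usual objection to banked gut, but prompt, uniform fixation answers it. My concern is that the handiest endpoints respond to several things on which your groups may differ. A group can then score highly by a route unrelated to the question. Partners asked to press buttons simultaneously, for instance, can pile up wins just by hurrying, since quick reactions cluster without any teamwork.

Here the other route may be local retention and resident cells, though that explanation is untested. Healthy green monkeys, in the few examined, show more colonic LPS and MPO than healthy rhesus, rivalling some with chronic SIV, although the epithelium is continuous and almost no LPS reaches peripheral nodes. Comparing old animals directly could pass off a species trait as faster ageing.

I recommend epithelial continuity as the primary endpoint. Stain claudin-3, trace three or four stitched stretches at 100×, and report damaged length as a percentage of the total. Support it with LPS and E. coli staining of axillary nodes. Report colonic LPS and MPO only as change from young adults of the same species.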